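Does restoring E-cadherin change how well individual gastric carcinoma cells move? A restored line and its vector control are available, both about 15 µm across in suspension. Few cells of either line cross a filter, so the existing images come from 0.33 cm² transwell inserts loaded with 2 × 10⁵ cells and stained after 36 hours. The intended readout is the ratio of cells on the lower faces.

To be counted, a cell must both escape its neighbors and crawl through a pore. The measured ratio is therefore roughly the motility ratio multiplied by the ratio of the fractions free to leave. A faster but stickier line can thus score below its control.

Opportunities to stick grow with time and with coverage, which equals cell number × footprint ÷ membrane area. Each footprint here is about 177 µm², so 2 × 10⁵ cells fill the membrane and can reaggregate however well they were dispersed. At 2 × 10⁴, coverage is about a tenth, and both free fractions should approach one.

It follows that you should seed 2 × 10⁴ and stop early. Pilot both lines at 4, 8 and 16 hours, staying below their doubling time. Inspect before swabbing, and take the first countable time at which both remain mostly single. Remedy low counts by scoring whole membranes and adding inserts.

The density at which rankings might flip is unknown, so include 2 × 10⁵ at matched times. If the ratios disagree, report them separately and use the sparse one for individual motility.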